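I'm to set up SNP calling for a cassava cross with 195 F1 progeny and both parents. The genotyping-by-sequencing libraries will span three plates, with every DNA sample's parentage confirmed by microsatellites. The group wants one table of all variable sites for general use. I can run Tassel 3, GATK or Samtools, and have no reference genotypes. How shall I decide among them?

Most people would worry first about unrelated seedlings, but the microsatellites will deal with those.

What bothers me is "all variable sites". I'll be examining a huge number of things and keeping whichever look different. When most are truly alike, even rare misreadings can crowd the list. Fragment screening in crystals has this weakness: departures from the average are flagged as binding, so mobile protein loops produce hits with nothing bound. Crystals given only solvent serve as the check.

My equivalents are the sites where both parents are homozygous for the same allele. False heterozygotes there would pad the table with rare alleles, and colleagues would chase variants that don't exist.

Comparing only shared segregating markers would hide this, and a severe genotype quality cutoff won't cure it. Tassel 3 at ≥99 can yield about thirty times more spurious SNPs than GATK at ≥20. That figure rests on little evidence, and the probable cause, ignoring base qualities, is untested.

I'll calculate heterozygosity and minor allele frequency for every site from each caller. Under 0.2 heterozygosity, any minor-allele call is an error. Over 0.8, homozygous progeny and heterozygous parents are errors. Between those limits, I'll count minor-allele homozygotes and inconsistent parents up to frequency 0.37, and homozygous parents above it. I'll keep the tallies separate, vary the cutoffs, and choose at matched yield.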